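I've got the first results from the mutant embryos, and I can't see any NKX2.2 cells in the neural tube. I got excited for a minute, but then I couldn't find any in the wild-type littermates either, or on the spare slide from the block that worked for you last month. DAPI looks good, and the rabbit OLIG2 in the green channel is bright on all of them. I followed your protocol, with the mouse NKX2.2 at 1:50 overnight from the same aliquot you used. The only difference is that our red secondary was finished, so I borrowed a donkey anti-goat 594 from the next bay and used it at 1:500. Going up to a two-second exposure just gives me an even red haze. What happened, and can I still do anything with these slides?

The borrowed secondary is almost certainly the problem. Your NKX2.2 primary was raised in mouse, so an anti-goat antibody won't detect it. That explains why the wild types and the known good block are blank while OLIG2 is fine. The red haze is just background brought up by the long exposure.

The slides should be recoverable, because the primary is probably still bound. Keep them dark at 4°C, and try this on the spare slide before touching the mutants:

1. Get an anti-mouse IgG (H+L) 594, 568 or 555, preferably raised in donkey and cross-adsorbed against rabbit. Avoid one raised in goat, which leftover anti-goat could capture.
2. Peel off any nail varnish and soak the slide in PBS until the coverslip slides off by itself. Hard-setting mountant may need overnight, and prising will tear the sections.
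3. Wash three times for five minutes in PBS with 0.1% Triton, then block for 30 minutes in 5% donkey serum or 1% BSA. Don't let the sections dry.
4. Add the anti-mouse at 1:500 for one to two hours at room temperature in the dark.
5. Wash three times, refresh the DAPI, remount and image at your normal exposure.

You should see nuclei on either side of the ventral neural tube, between the floor plate and the OLIG2 domain. If they are there, process the mutants and littermates together.

If the signal is weak or absent, reapply NKX2.2 at 1:50 overnight at 4°C and repeat the secondary. If the red haze gets in the way, use an anti-mouse 647 instead, provided your microscope has a far-red channel. Should the control still be blank, stain fresh sections with a new aliquot of primary.

This run tells you nothing about NKX2.2 in the mutants yet, but the OLIG2 is usable, so photograph it before removing the coverslips. If it extends further ventrally in the mutants, that would be an early hint that the NKX2.2 domain really is reduced.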